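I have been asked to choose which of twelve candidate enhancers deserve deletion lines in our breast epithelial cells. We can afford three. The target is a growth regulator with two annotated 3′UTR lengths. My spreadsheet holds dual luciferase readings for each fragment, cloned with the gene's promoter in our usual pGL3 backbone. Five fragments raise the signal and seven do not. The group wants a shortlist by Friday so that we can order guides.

I can't discard those seven yet. An enhancer might yield more mature mRNA by improving cleavage at a weak polyadenylation site, and our backbone's SV40 site already processes nearly everything. The precedent is slim, so I should test before ranking. I'll keep the native promoter, replace SV40 with about 100 base pairs spanning the gene's proximal site, and run both backbones with and without each fragment. Anything that boosts only the proximal version stays in contention. In the deletion lines I'll measure isoforms alongside total mRNA, since totals could conceal a switch.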